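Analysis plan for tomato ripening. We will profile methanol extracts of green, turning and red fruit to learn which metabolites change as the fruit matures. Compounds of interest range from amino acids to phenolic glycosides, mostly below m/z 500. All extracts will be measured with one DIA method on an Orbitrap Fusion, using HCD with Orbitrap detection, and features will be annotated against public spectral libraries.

Fragment scans will use a fixed first mass of m/z 85. The Fusion tends to detect fragments poorly above about five times this setting, so the customary 50 would compromise precursors above roughly 250, including our glycosides. Starting at 85 extends useful coverage to around 425. A separate injection starting at 50 will collect small fragments from precursors below 250.

Because laboratories report mixed results, we will first acquire standards at starts of 50, 70, 85 and 100, changing nothing else, and adjust to the lowest that preserves the needed heavy ions.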